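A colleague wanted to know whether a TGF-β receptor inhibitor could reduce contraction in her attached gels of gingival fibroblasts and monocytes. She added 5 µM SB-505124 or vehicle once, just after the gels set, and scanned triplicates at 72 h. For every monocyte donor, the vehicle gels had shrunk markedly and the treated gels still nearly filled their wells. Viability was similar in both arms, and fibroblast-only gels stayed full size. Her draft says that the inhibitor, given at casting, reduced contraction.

The treated gels stayed nearly full size, which shows that her one early dose acted when it needed to. Dosing only at casting causes trouble when gels go on to contract and someone concludes that the pathway is irrelevant. Tofacitinib can mislead in that way, appearing inactive at the start of a co-culture while working if first added a day later. She has no negative result to explain, and her claim names the time of treatment. It needs no further dosing arms.

She should finish the usual analysis. Percent contraction for each gel is 100 × (uncontracted area − final area) / uncontracted area. She should average the three gels in each condition, pair treated and vehicle means by donor, and plot those pairs alongside the mean difference and its confidence interval.

Her controls support the reading. Similar viability argues against cell death as the explanation, and the unchanged fibroblast-only gels show that contraction depended on monocytes. Whether the inhibitor would also work later is a separate question that her draft does not raise. The sentence can stand.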